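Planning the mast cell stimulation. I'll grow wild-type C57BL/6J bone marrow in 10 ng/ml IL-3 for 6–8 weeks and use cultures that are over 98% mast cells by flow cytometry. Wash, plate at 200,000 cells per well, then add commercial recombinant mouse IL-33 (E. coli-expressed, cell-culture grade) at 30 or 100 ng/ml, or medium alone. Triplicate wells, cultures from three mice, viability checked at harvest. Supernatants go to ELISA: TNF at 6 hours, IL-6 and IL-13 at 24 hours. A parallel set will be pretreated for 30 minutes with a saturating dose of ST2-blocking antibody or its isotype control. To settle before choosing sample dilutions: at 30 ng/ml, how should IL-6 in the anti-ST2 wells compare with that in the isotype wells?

Bone marrow-derived mast cells grown in IL-3 express abundant ST2, and IL-33 drives strong IL-6 secretion through ST2, IL-1RAcP and MyD88 without any need for IgE cross-linking. A dose of 30 ng/ml, roughly 1.7 nM, is well within the active range.

Endotoxin in the bacterially expressed protein could provide a TLR4 signal that survives ST2 blockade. However, typical specifications of under 0.1 to 1 EU per microgram imply at most about 0.03 EU/ml here, or roughly 3 pg/ml of LPS. These cells generally need nanograms per millilitre for substantial cytokine release, so contamination would have to exceed specification by hundreds of times. The few non-mast cells are also unlikely to contribute much at that exposure.

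Incomplete blockade is more plausible, because IL-33 binds tightly and has 24 hours to compete. A saturating antibody dose, added first and left in the wells, should nevertheless keep most receptors unavailable. Competition could leave a residual response, but is unlikely to erase the difference.

IL-6 should therefore be markedly lower with anti-ST2 than with the isotype, falling toward the medium-only level without necessarily reaching it. Isotype wells should resemble IL-33 alone, probably in the nanograms-per-millilitre range. Reasonable starting dilutions are roughly 1:20 and 1:100 for isotype and IL-33-only wells, 1:2 and 1:10 for blocked wells, and neat for medium controls.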